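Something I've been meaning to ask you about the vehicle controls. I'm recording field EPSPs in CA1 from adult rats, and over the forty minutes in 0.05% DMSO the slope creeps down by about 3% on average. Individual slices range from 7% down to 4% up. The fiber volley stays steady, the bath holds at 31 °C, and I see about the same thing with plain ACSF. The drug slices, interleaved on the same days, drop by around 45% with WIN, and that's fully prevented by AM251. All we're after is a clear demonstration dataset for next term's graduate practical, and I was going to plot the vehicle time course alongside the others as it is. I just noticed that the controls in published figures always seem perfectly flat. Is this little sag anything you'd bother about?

No, I wouldn't bother about it. A 3% decline over forty minutes is well within normal for CA1 field recordings, and your slices scatter on both sides of zero. The fiber volley and temperature are steady, and plain ACSF does the same thing, so there's no sign of a DMSO effect. Against a 45% depression that AM251 prevents, with interleaved controls, it makes no difference to the conclusion.

Published controls often look flatter than they are because a 3% change is barely visible on an axis running from 0 to 150%. Yours will probably look much the same at that scale.

Plot the vehicle time course as it is, just as you planned, with no drift correction or extra experiments. For the practical figure, I'd do the following:

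- Normalize each slice to its own last ten minutes of baseline, and show all groups on the same axes with a bar marking drug application.
- Add a dot plot of each slice's mean over the final five or ten minutes, giving the numbers of slices and rats.
- Compare WIN with vehicle over that same window, which accounts for the drift automatically.

The sag is useful for teaching, too. It shows students why we run time-matched controls, and what a good recording looks like when they come to judge their own.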